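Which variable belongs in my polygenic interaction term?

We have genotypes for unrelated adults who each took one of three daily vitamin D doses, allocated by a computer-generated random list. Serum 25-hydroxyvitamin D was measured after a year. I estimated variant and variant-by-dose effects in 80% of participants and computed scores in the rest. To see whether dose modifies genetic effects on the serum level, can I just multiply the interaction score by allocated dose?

Yes, you can. That product becomes misleading when the exposure is a heritable trait whose genetic effects might be modified by the outcome. The measured exposure then carries a gene-by-outcome term, and the product predicts the outcome by construction. In that setting, you would put the exposure's polygenic score in the product and test both directions.

Your doses came from a random list, so neither genotype nor the later serum level could have influenced them. The direction is known, and a polygenic score for allocated dose would be pure noise.

Standardize your additive score, S_add, and your interaction score, S_int, in the held-out 20%, and fit this model:

serum level = β₀ + β₁S_add + β₂dose + β₃S_int + β₄(S_int×dose) + covariates + ε

Test β₄ = 0 with heteroskedasticity-robust standard errors. These matter because the spread of serum levels may differ between doses, which can make ordinary standard errors too small. Keep all three main effects and your usual covariates, such as age, sex and ancestry components. There is no need for a reverse analysis with dose as the outcome.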